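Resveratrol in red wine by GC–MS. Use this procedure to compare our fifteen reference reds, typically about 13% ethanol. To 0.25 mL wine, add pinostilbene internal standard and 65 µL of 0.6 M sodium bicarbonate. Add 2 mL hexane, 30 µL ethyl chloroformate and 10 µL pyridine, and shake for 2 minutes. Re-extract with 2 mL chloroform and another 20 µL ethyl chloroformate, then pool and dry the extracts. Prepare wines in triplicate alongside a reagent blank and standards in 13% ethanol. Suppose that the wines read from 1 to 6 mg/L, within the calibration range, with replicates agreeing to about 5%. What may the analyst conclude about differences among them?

I'm looking at a signal from resveratrol whose phenolic groups have been converted to ethyl carbonates, divided by the signal from similarly derivatized pinostilbene. For the comparison to mislead, something must change that ratio differently among wines.

Ethanol is my first candidate because it reacts with chloroformate. The aliquot holds roughly 560 µmol, against about 310 µmol of reagent in the first addition, so it isn't negligible on paper. However, phenolate acylation is fast, much of the reagent sits in the hexane, and a second addition follows. More importantly, the standards also contain 13% ethanol, and the closely related internal standard should follow most changes in yield. A wine at 12% or 14% differs in ethanol by only about 8%. That might cause a small bias, but hardly a sixfold spread.

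Next I ask what a wine without free resveratrol would show. Other phenolics will derivatize, but they would have to match both its retention time and its ions, so I would expect essentially no peak, given the usual qualifier ion check. Piceid, its glucoside, can be abundant, but brief, mild treatment should not appreciably cleave the sugar. Native pinostilbene should be minor beside a normal internal standard addition.

Wine acids could also consume base in a way the standards don't. I estimate roughly 20 µmol of acid equivalents, against 39 µmol of bicarbonate and about 120 µmol of pyridine. Differences in acidity are small beside that supply, and the internal standard again shares the conditions.

I would conclude that the wines really differ in free resveratrol, by about sixfold between the extremes, and can be ranked where the gaps clearly exceed the scatter. Wines within roughly 10 to 15% of each other should be treated as unresolved. The values apply to the calibrated isomer, normally trans-resveratrol, and do not include its glucosides.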